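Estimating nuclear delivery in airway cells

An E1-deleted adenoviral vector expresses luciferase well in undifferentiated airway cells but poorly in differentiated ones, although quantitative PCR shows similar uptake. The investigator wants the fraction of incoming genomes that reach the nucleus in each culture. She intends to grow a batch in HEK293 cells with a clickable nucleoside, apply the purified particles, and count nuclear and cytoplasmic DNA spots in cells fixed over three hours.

These counts depend on labeling during vector growth. The customary ethynyl-deoxycytidine (EdC) fails to label adenoviral DNA usefully in HEK293 cells despite replication, so there would probably be almost nothing to count. Supply 50 µM 5-vinyl-2′-deoxyuridine (VdU) from 4 hours after infection until harvest. Stain fixed, permeabilized samples with fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. Intercalation accelerates this probe's reaction, which succeeds where conventional tetrazines fail. Before calculating delivery, measure the fraction of hexon-stained particles carrying label, using identically stained unlabeled particles to set the threshold.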